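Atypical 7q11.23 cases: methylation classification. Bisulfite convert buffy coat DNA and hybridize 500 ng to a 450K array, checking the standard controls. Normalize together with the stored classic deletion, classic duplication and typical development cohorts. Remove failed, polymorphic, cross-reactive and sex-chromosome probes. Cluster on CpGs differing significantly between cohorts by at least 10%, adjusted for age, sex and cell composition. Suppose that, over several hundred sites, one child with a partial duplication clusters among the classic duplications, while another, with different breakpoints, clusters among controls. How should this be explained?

An array methylation value is the ratio of methylated signal to total signal, averaged over the leukocytes sampled. An extra DNA copy raises both signals, so it does not itself mimic methylation. Any local effect would also be confined to probes within the duplication, which are unlikely to dominate several hundred sites and can easily be excluded.

Hybridization, conversion or normalization could distort individual values, especially against stored references. To put a child among the classic duplications, however, the errors would have to reproduce differences of about 10% or more, in the appropriate directions, across much of the signature. To put an affected profile among controls, they would have to cancel that same pattern. Neither is likely with satisfactory controls and probe filtering. The sites were also selected from the reference cohorts, so these two children did not shape their own test.

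Cell mixture can move many CpGs together, but the sites were chosen with adjustment for it, and only a markedly unusual blood count would be likely to override the signature. Mosaicism could dilute the second child's signal, although the duplication would have to be absent from most blood cells, which should be apparent in the copy-number data. If neither duplication affected methylation, both children would be expected to cluster with controls.

The best explanation is therefore different gene content. The first duplication probably includes the dosage-sensitive gene or genes driving most of the signature, while the second omits them or does not produce a functional extra copy. The breakpoints should be aligned to identify intact genes duplicated in the first child but not the second, with regulators such as BAZ1B and GTF2I of interest if they fall there. Two children can nominate a critical segment without proving a causal gene. The control-like result means that the classic blood signature is absent, and does not establish that the second duplication is clinically benign.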